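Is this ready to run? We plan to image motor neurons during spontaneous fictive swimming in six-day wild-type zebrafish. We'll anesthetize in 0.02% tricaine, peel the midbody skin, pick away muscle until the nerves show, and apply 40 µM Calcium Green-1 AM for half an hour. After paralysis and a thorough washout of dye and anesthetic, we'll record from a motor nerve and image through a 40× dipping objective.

Best answer: Most people would ask whether tricaine will suppress swimming, but you wash it out before recording.

I'd question the step where you improve access by dismantling the site of uptake. If cells gather a label through long, fragile processes, the tissue housing those processes is part of the delivery system. It can also keep the label away from other cells, so clearing it may cost you both coverage and specificity.

In your larvae, the dye is thought to enter motor axons within the muscle. Your forceps could break those axons, which you also need for the nerve recording, and uncover the cord so that interneurons load. You could end up missing motor neurons and crediting them with other cells' activity. That is an inference, and nobody can give you its size from the available evidence.

Change two things before you run it. First, stop once the skin is off both sides. Dye on intact muscle labels most local motor neurons without any nerve exposure, and sensory neurons take up little. Second, incubate for a full hour, since half an hour may leave somata dim.

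Dissolve 50 µg of dye in 20 µL of Pluronic F-127:DMSO (1:4) and dilute 1:50 in Ringer's. Keep the bath dark, wash well, and place your electrode at an intermyotomal cleft. Judging from sparse evidence with Rhod-2 as a stand-in, expect about five in six local motor neurons to load, and about one labeled cell in twenty to be off target.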